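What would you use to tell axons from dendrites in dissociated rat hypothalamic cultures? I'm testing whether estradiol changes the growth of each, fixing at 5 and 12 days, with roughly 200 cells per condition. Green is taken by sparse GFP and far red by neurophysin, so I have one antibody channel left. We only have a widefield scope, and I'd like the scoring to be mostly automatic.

I'd use MAP2 in the red channel, scoring GFP-positive, MAP2-positive processes as dendrites and the remaining GFP-positive processes as axons. It works well on widefield and is more dependable across your two ages than Tau-1 or SMI-312, which can label axons incompletely.

1. Fix in warm 4% paraformaldehyde with 4% sucrose for 15 minutes, permeabilize in 0.1% Triton for 10 minutes, and block.
2. Choose a MAP2 host that differs from your other primaries. Chicken polyclonals often work around 1:2,000 to 1:5,000 overnight at 4°C. Use a cross-adsorbed Alexa Fluor 555 or 568 secondary.
3. Image isolated GFP-positive, neurophysin-positive cells at 20×, keeping exposures constant within each age. Tile generously, because day 12 axons can run for millimeters, and excluding cells that leave the field would bias against growth.
4. In CellProfiler or Fiji, segment and skeletonize GFP, remove the soma, and measure background-subtracted MAP2 along the skeleton. Classify stretches of 10 to 20 µm by median intensity, so crossing dendrites from untransfected cells don't flip the label.
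5. Export axon length, dendrite length and branch counts per cell. Review the overlays blind to treatment, and validate against about 20 cells per age traced in SNT, drawn from both treatments.

The main catch is that MAP2 often extends into the proximal axon at day 5. Call a process an axon from its origin if its distal part loses MAP2, allowing for axons that branch off dendrites. Let more than one process qualify and count their origins, since vasopressin magnocellular neurons can have several axon-like processes in vivo, though they may not in culture. Keep an unclassified category and report its frequency, since estradiol could change polarization itself. Also check whether treatment shifts MAP2 brightness, which could masquerade as a length change.

Ankyrin G is the better choice if you mainly need axon origins at day 12, but it can be patchy at day 5.

Spread your 200 cells over at least three independent cultures and include culture in the statistical model. Use phenol red-free medium with matched vehicle, and charcoal-stripped serum if you use serum.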